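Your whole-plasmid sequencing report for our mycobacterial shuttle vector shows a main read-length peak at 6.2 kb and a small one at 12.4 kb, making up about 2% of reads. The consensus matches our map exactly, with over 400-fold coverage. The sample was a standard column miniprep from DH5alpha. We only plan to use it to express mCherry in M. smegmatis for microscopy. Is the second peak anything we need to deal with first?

No, you can go ahead with this prep. A peak at exactly twice the plasmid length is almost certainly a dimer, two copies joined in one circle. Small amounts are common in minipreps, even from recA strains such as DH5alpha, and 2% won't affect transformation or mCherry expression. An exact consensus at over 400-fold coverage confirms the construct.

For the next step:

1. Electroporate about 100 ng into cells washed in cold 10% glycerol, using a 2 mm cuvette at 2.5 kV, 25 µF and 1,000 ohms.
2. Recover in 7H9 for about three hours at 37 °C, plate on the appropriate antibiotic and allow three to five days.
3. Check three or four colonies for fluorescence alongside untransformed cells, and freeze one that is evenly bright and grows normally.

With a strong promoter, the colonies often turn visibly pink, which makes picking easy.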